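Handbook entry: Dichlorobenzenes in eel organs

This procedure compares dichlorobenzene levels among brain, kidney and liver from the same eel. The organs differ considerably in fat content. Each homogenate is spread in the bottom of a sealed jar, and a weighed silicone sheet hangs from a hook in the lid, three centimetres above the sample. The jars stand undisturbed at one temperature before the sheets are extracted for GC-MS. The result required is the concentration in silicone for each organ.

Sheets that touch tissue absorb lipid, which brings extra analyte with it. That uptake varies by organ, cannot be predicted from fat content, and calls for correcting each sheet by its own weight gain. Here the sheets hang in air. Dichlorobenzenes cross the gap as vapour, while storage and membrane lipids stay behind, so the ordinary calculation applies.

1. Use enough homogenate that the sheet removes less than 5% of the analyte, because heavier depletion lowers the level being measured.
2. Confirm that thin and thick sheets give matching concentrations, since agreement indicates equilibrium.
3. Transfer each sheet straight into solvent on opening the jar, because these compounds evaporate quickly.
4. Subtract the amount found on sheets from empty jars, which accounts for laboratory background.
5. Calculate C = A / m, where A is the blank-corrected amount and m is the initial sheet mass. No lipid term is needed, as the analyte was held by the silicone alone.
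6. Compare organs within each eel, so that differences in exposure between animals do not obscure the pattern.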